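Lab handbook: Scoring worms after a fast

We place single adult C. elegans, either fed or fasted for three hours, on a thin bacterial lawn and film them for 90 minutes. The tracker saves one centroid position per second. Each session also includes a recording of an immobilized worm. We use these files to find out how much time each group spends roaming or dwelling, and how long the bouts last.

1. Flag reversals (r = 1) when successive velocities satisfy v₁·v₂ < 0. Skip turning angle, which is noisy at low speed and mostly reflects reversals.
2. Compute speed and acceleration, |v₂−v₁|/Δt, substituting |v₂+v₁|/Δt at reversals. Their correlation helps identify dwelling. Transform both by asinh(value/noise), taking noise from the immobilized worm.
3. **Use a hidden Markov model with Student's t emissions.** This matters most, because outliers survive transformation, and under Gaussians just one can force a switch. For features x, state mean μ, covariance C and reversal probability p, use pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5), where S = 0.6C and q = (x−μ)ᵀS⁻¹(x−μ).
4. Pool C across states and fix the switching probability at Δt/τ, starting with τ = 86,400 s. Both constraints limit each frame's influence.
5. Fit one state, split it by speed, and iterate forward-backward with posterior-weighted updates. After convergence, run one unconstrained pass for separate covariances and rates.
6. Refit time-shuffled frames, which should largely abolish switching. Vary and report τ, because durations can shift severalfold.
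7. Compare groups using common states, but also fit worms individually, since fasting could change roaming speed itself.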